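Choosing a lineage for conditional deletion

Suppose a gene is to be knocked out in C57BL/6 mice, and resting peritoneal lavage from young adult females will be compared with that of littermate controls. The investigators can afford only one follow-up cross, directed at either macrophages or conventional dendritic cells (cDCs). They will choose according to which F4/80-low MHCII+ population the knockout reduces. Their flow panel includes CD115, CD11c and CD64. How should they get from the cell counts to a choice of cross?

Divide the CD115+ CD11c+ cells by intracellular RELMα before attributing any loss to a lineage. In the resting cavity, this F4/80-low MHCII+ subset is made up of monocyte-derived macrophages and probable cDCs, and CD64 leaves them unresolved. If all CD115+ cells are scored as macrophages, a dendritic cell defect can pass for a macrophage defect, and months of breeding may go into the wrong cross. Scoring all CD11c+ cells as cDCs invites the opposite error.

Begin with viability and surface staining. Next fix and permeabilize the cells and stain for RELMα, using a fluorescence-minus-one control to locate the threshold. In the analysis, remove dead cells, T cells, B cells, neutrophils and eosinophils, and gate F4/80-low MHCII+ cells. Obtain four absolute counts from every mouse:

1. CD115+ CD11c− cells are macrophages.
2. RELMα+ CD115+ CD11c+ cells are monocyte-derived macrophages, as their strong dependence on CCR2 for replenishment shows.
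3. RELMα− CD115+ CD11c+ cells are reported apart, as probable cDCs.
4. CD115− CD11c+ cells are cDCs.

The macrophage total is the sum of the first two counts. Compare that total, the third count and the fourth count between genotypes.

The third population needs care because absence of RELMα is not proof of origin. Monocytes do not express it either, and some of these cells may be their descendants at an early stage. Therefore repeat the macrophage comparison with the third count added. When both versions lead to the same conclusion, the choice of cross does not depend on how those cells are classified.

A loss confined to the third population points toward cDCs only tentatively, and should not be presented as a macrophage deficiency. Choose the macrophage cross when the macrophage total falls under both definitions and cDCs are preserved. Choose the dendritic cell cross when the fourth count falls and the sum of the first two holds steady.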